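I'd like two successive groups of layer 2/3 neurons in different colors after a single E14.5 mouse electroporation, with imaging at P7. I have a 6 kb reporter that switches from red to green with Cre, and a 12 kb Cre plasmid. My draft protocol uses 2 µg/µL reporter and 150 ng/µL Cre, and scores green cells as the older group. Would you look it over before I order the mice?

Reverse your scoring, because green cells will tend to be younger and more superficial. It is natural to expect a large plasmid to dilute out and mark only early neurons. However, tissue appears to sieve DNA like a gel. Your large Cre plasmid mainly reaches cells lining the ventricle, whose later-born progeny settle nearest the pia. The smaller reporter also reaches older, departing cells, which stay red.

1. Keep the length mismatch, since it creates the stagger. Check supercoiling on a gel without digesting the DNA, and keep stocks cold.
2. Keep the reporter at 2 µg/µL, but reduce Cre to 15–25 ng/µL. Your planned dose could eliminate red cells and dim the green ones.
3. Titrate each Cre stock toward equal color counts, comparing doses between hemispheres.
4. Compare the colors' distances from the pia within each brain, counting each animal once.

Expect overlapping bands with means a few tens of micrometers apart. The evidence is modest, and no formula predicts the offset from plasmid lengths, so measure yours in a pilot.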